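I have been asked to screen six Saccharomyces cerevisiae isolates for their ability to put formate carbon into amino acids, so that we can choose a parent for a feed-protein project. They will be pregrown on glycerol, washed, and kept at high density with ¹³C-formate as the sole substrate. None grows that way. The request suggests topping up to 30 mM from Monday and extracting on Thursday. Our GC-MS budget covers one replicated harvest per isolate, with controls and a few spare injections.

Thursday is the part I need to change. More feeds sound like more label, but I am measuring free pools, which turn over. These cells get a single NADH per formate oxidised and must spend ATP and reducing power to assimilate any. If they run short of energy, carbon released from their own unlabelled biomass will wash the label out. By day three most pools could be past their peak, though methionine may hold up, and I might reject a useful isolate.

I will harvest on Tuesday, about 24 hours in.

I also need to know that each isolate is still using formate then. At every feed, spaced 5 to 12 hours apart, I will subtract the residual concentration from the concentration just after the last feed, then divide by the hours elapsed and the cell density. Any culture whose rate plunges gets harvested on the spot.

Each isolate needs matching flasks on ordinary formate. Everything goes into 60% methanol at about −27 °C, through a quick filtration, and into hot 75% ethanol for extraction.

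For the numbers, I will remove natural isotope contributions except those from the metabolite's own carbons, then express each isotopologue as a fraction of the total. My score is how far M+0 falls below its control. A fragment qualifies only if the control lies within 5% of the theoretical distribution, and the fall must beat both that observed error and the spread between replicates.

Serine and methionine come first, especially fragments without the carboxyl carbon. Label there argues for direct formate entry, while label confined to the carboxyl could be recaptured ¹³CO₂.

The one-day guideline has thin support and comes from another yeast, and starvation is only the likely explanation. I will spend the spare injections on one isolate, at 2 hours to see where label enters and at 72 hours to see how much is lost.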